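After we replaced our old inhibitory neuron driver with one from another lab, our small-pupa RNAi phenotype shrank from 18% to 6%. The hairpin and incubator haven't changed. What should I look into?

Most likely the new driver is weaker, starts later or misses the neurons that matter. Inhibitory drivers differ considerably, even when they share a name, so ask the other lab exactly which construct and insertion it is.

First, cross both drivers to the hairpin side by side, each with its own driver-only control, plus a hairpin-only control. Use one food batch and about 30 larvae per vial, and compare within sex. Cross both to nuclear GFP as well, and examine early and late larvae with GABA and Ilp2 stains. Then consider these causes in order:

1. Dimmer, later or sparser GFP suggests insufficient knockdown. Try UAS-Dicer-2 or rearing at 29°C with matched controls, although neither will recover missing cells.
2. The old driver may act outside inhibitory neurons, making 6% the truer figure. Start here if you went from VGAT-Gal4 to Gad1-Gal4, since the common VGAT line labels the growth-regulating insulin-producing cells (IPCs) and the Gad1 line doesn't. If IPCs are labelled, test the hairpin with Ilp2-Gal4, then subtract them from the old driver with Ilp2-LexA and LexAop-Gal80, confirming GFP loss. A weaker phenotype after subtraction implicates them. Look at the ring gland, gut and fat body too. A phenotype that survives elav-Gal80 points outside neurons, but suppression doesn't exclude IPCs, which are neurons.
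3. The new stock may differ in background or carry a balancer. Small controls suggest the former, which calls for backcrossing. Two size classes suggest you're including pupae without Gal4, so use a Tb or fluorescent balancer.

If the old driver now gives 6% too, check the food and hairpin stock. If it's unavailable or the results stay ambiguous, use a Gad1 knock-in driver, checked with the same stains, as the tiebreaker.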